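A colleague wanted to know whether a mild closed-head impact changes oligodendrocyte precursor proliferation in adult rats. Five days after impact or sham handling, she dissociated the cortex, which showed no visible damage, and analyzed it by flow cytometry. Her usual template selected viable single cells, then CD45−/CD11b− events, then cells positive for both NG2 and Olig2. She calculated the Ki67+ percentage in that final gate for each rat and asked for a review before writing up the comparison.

Her analysis is suitable for the question. The concern after a mild brain insult is that microglia enter the cell cycle and can label for NG2. When NG2 is the only evidence of identity, they can be mistaken for dividing precursors, especially in the injured group. In sections, neither branching nor distance from a vessel settles the matter, and Iba1+ cells have to be excluded.

Here the gating has already settled it. Microglia and macrophages are removed at the CD45/CD11b step, and the Olig2 requirement further restricts the final gate to the intended lineage. Adding Iba1 or applying a contamination factor would serve no purpose.

She should finish with the routine steps.

1. Confirm compensation with single-stain controls, and set the Ki67 boundary using a fluorescence-minus-one control.
2. Apply the same gates to injured and sham samples with the group labels hidden.
3. Check that viability and recovery are comparable between groups and that each sample has enough events in the final gate for a stable percentage.
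4. For each rat, divide the Ki67+ events in that gate by all events in the gate, and multiply by 100.
5. Plot the individual animals, and report the difference between age-matched groups with its confidence interval. The sample size is the number of rats.

The write-up can call this the proliferating fraction of recovered cortical oligodendrocyte precursors at day five, and it should show the gating sequence. The measurement does not give a density in tissue or establish that new oligodendrocytes formed. No further staining is needed for the claim she wants to make.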